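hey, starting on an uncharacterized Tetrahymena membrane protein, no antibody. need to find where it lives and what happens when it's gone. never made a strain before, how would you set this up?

I'd make endogenously tagged strains and a separate knockout in T. thermophila. Get cells and vectors from the Tetrahymena Stock Center, and first check the gene model, paralogs, expression and predicted topology.

- For location, add C-terminal mNeonGreen with a neo4 cassette and 700 to 1,000 bp arms, unless that end has a sorting or GPI signal. Use a codon-adapted tag, and make a 3xHA version with the same arms, since bulky tags can misroute membrane proteins. Compare them using compartment markers. If they disagree, provisionally favor HA and check with another tag position.
- For the knockout, replace the coding region with neo4 using similar arms.
- For each, starve CU428 overnight in 10 mM Tris, pH 7.5, and transform linear DNA biolistically. Recover for about four hours at 30°C in SPP with 1 µg/mL cadmium chloride, then plate with 100 µg/mL paromomycin.

The macronucleus has dozens of gene copies, so raise the drug stepwise over several weeks, then isolate single cells. Grow them without drug and check by qPCR that wild-type copies don't return. Persistent copies suggest an essential gene, which calls for a cadmium-dependent MTT1 promoter shutoff or germline knockout heterokaryons.

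Compare growth, swimming, feeding and morphology in three independent clones, then rescue any phenotype with the tagged gene. Rescue shows that the fusion works but doesn't confirm its location, since a small, correctly delivered pool may be enough. Allow two to three months, and image briefly starved cells beside untagged controls, because food vacuoles autofluoresce.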